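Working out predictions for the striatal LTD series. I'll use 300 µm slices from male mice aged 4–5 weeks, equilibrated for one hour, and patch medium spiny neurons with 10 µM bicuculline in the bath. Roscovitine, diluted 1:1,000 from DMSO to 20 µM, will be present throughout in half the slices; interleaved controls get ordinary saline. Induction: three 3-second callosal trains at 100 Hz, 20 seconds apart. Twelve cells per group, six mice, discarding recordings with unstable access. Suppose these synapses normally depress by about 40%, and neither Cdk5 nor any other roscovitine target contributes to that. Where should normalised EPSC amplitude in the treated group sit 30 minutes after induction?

Let's set each cell's baseline to 100%, so that normal depression takes us to 60%. For the treated cells to land elsewhere, something in their bath has to change induction or expression.

We do have a second difference between groups, because a 1:1,000 dilution gives 0.1% DMSO, about 14 mM, and the controls get none. Could that alter plasticity? To change our prediction appreciably, it would need to shift the outcome by roughly ten percentage points, a quarter of the whole depression. At this concentration, solvent effects on slice transmission and plasticity are generally small, so that is unlikely. Adding 0.1% DMSO to the controls is an easy refinement, but we have no reason to predict a different number.

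We might also wonder about roscovitine changing basal release, since it acts on calcium channels as well as kinases. However, it is present throughout, so a steady change in EPSC size divides out when we normalise to a settled baseline. We have also assumed that none of its targets contributes to this LTD, which removes the obvious route to blocking it.

So we expect the treated EPSCs to sit at about 60% of baseline, or 0.6 normalised, 30 minutes after induction, essentially the same as the interleaved controls.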